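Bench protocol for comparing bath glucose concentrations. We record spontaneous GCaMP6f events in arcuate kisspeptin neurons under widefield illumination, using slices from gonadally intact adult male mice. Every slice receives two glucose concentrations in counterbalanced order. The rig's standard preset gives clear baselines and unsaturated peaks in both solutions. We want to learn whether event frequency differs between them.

1. Keep the standard preset throughout, so that both periods are measured alike. Separate illumination may be needed when gonadectomized tissue, which can be severalfold brighter, is compared with intact tissue. These males are all intact, so that cause is absent.
2. Subtract background and calculate (F − F0)/F0, with F0 taken between events. Set thresholds from each cell's noise to limit false detections.
3. Compare event rates within cells, grouping by slice and mouse, because cells from one animal are not independent.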